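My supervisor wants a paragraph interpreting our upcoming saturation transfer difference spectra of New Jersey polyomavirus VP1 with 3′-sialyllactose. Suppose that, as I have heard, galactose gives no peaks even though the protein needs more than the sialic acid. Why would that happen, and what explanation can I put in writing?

The effect itself is firm. Sialic acid supplies all the signals, its methyl glycoside fails to bind detectably at 2 mM, and galactose provides just under a third of the crystallographic interface. Galactose's contacts with D298 probably account for the need, but their energetic contribution is undetermined. Why it stays invisible is unresolved, so I'll offer no mechanism for that.

I'll measure the glycoside and 6′-sialyllactose next to the parent, so that our argument rests on what binds. My paragraph will retain the α2,3-linked galactose and call the D298 contacts a likely explanation.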